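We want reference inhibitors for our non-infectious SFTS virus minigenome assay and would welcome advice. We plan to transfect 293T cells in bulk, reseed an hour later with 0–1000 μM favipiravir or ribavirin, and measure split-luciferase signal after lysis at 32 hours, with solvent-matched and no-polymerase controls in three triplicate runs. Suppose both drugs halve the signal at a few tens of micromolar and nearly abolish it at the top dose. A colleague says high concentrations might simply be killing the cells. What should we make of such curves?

A minigenome signal arises when the viral polymerase and nucleoprotein copy and transcribe a reporter RNA, which the cell then translates. Light can therefore fall because viral RNA synthesis is inhibited or because there are fewer working cells. Favipiravir is converted to a nucleotide analogue that viral RNA polymerases use as a substrate. Ribavirin also acts as a nucleotide analogue, and it lowers cellular GTP by inhibiting IMP dehydrogenase. Both are established inhibitors of SFTS virus, and half-maximal effects at tens of micromolar are reasonable for them.

For killing to explain your curves, roughly half the cells would have to be lost at a few tens of micromolar within 32 hours. That is very unlikely. Favipiravir is generally well tolerated by cultured cells into the hundreds of micromolar. Ribavirin is less benign, but over this interval it mainly slows growth, with the effect increasing at higher doses. Your colleague may be right that poor cell health contributes near 1000 μM, particularly with ribavirin, but most of the signal will already have gone at much lower concentrations. Slower growth could make ribavirin look somewhat more potent without accounting for the whole response.

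I would read the curves as dose-dependent inhibition of the minigenome and adopt both drugs as references. Bulk transfection gives the wells a common starting population, the solvent controls define full activity, and the no-polymerase wells define the floor. Fit each run separately and report the mean IC50 with its spread across the three runs. For routine plates, choose the lowest concentration giving about 90% inhibition, probably in the low hundreds of micromolar. A parallel viability plate is an easy way to document selectivity at that dose, and favipiravir is the cleaner reference for action on the polymerase itself.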